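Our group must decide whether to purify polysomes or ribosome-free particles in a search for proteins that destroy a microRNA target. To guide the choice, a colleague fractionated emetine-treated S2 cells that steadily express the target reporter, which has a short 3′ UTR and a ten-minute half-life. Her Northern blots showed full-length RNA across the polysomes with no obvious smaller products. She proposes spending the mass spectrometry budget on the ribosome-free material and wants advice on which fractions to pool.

Hold the order, and repeat the gradient with ten minutes of transcriptional shutoff before emetine. The proposed pooling assumes that polysomes contain no decay intermediates, but her blot could look the same if most decay happened there. Continuing synthesis keeps intact reporter so dominant that fragments are easily missed, and she could end up discarding the material she needs.

Treat with actinomycin D (5 µg/mL) twenty minutes before harvest, and supplement with emetine (100 µg/mL) ten minutes before harvest. That gap of one half-life sacrifices about half the intact RNA while enriching molecules partway through destruction. The decay enzymes she hopes to identify remain functional. Since the timing rests chiefly on one reporter, run a five-minute gap and emetine alone alongside it.

Probe both ends of the coding region. Polysomal fragments carrying only the 3′ part would justify including those fractions in the purification. They should become much scarcer when the microRNA site is mutated, and the mRNA should move to lighter fractions when five minutes of harringtonine (2 µg/mL) replaces emetine.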